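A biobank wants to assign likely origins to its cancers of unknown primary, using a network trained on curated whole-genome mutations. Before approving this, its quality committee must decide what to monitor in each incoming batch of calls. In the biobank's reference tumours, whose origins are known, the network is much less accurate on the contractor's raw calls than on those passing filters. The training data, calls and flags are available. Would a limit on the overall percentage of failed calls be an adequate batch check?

The right check follows from how a call set is formed. In trinucleotide class k, the observed count is n(k) = t(k) + e(k) + a(k), where t counts true mutations, e counts scattered errors and a counts a systematic artefact. After normalisation, the model sees n(k)/N, where N is the total count.

Scattered errors add a little to many classes, so the true peaks remain recognisable. The artefact adds to the same few classes in every tumour, creating a false peak and shrinking the real ones as N grows. Its calls also have positions, so they distort regional density. Deleting that one term can therefore repair both inputs and close most of the accuracy gap, even with e untouched. An overall failure percentage merges e with a and hides this distinction.

This mechanism is plausible but has not been tested directly, so establish the effect locally.

1. Fix the network and measure raw accuracy U and filtered accuracy F on the same reference tumours, keeping some aside. Average several runs if mutations are subsampled.
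2. Locate a by comparing the 96-class spectra of failed, passing and training calls within tumour types. An excess shared by unrelated types suggests a technical source.
3. Examine the wider context of the top classes, particularly runs of one base.
4. Remove one candidate at a time, selecting by flag or context to preserve t, and measure accuracy R. The share recovered is (R − U)/(F − U).
5. Repeat for the best candidate in the tumours kept aside, alongside removal of equally many failed calls from other classes. If none dominates, remove candidates cumulatively.

If one artefact is confirmed, the committee should track its burden in every batch, before and after filtering, alongside the overall percentage. Origins should still be assigned from fully filtered calls. Any shortfall remaining then needs its own investigation, and a change of platform calls for repeating these steps.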